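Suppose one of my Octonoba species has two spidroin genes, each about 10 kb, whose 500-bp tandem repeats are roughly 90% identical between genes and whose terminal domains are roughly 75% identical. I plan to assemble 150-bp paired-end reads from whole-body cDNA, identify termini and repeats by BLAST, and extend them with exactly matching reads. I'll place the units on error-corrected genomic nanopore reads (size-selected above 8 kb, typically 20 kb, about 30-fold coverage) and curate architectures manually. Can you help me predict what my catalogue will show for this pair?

Let's ask what assembly normally relies on: overlaps must be distinctive, and some reads must span the repeats. Spidroins often violate both conditions, so we should check this pair against each.

Could we merge the two genes? At 90% identity, a 150-base read covers about 15 differences between them. If those are fairly evenly scattered, the chance of an identical 100-base overlap is roughly 0.9 to the hundredth power, or 3 in 100,000. A locally conserved stretch could create an ambiguous branch, but read pairs and long reads should resolve it. The termini, at 75% identity, are easier still to distinguish.

Within each gene, near-identical repeats may well collapse in the short-read assembly, so we take copy number from the nanopore reads. With 20 kb reads, a 10 kb gene and 30-fold coverage, we expect roughly 15 reads spanning each gene, or fewer if introns lengthen it. Those reads physically join both termini to the correct array. Error correction would have to erase about 50 differences per repeat to blend the arrays, which is unlikely with distinct termini and flanks anchoring them. Likewise, if whole-body cDNA covers the 5′ ends poorly, we can recover them from those genomic reads.

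We should expect the catalogue to show two separate, related spidroin genes of about 10 kb, each with its own correctly paired termini and roughly 18 repeats of its own type. Small differences among repeats within a gene will be less certain than the gene count and overall architecture.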